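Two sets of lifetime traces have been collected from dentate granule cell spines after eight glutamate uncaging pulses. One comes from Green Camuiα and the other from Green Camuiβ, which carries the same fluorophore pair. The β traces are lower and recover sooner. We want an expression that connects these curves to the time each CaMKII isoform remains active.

Normalizing and comparing decays removes signal scale but retains assembly effects. Suppose a fraction p of active subunits has been phosphorylated by neighbours. In a simple model with slow and fast decay times,

S(t) = A[p exp(−t/τslow) + (1 − p) exp(−t/τfast)].

Dividing by A and integrating gives the mean duration, pτslow + (1 − p)τfast. Poor assembly lowers p, shortening responses and limiting buildup. Tags tolerated by α apparently disrupt β in lysate. Therefore, before interpreting height or duration, confirm by size-exclusion chromatography that each sensor elutes near its singly tagged counterpart.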